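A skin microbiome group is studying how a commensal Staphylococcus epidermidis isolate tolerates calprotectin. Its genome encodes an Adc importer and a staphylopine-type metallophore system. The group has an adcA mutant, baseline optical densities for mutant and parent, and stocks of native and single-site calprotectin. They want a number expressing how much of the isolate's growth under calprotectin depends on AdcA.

Blank-corrected density reflects baseline growth multiplied by the fraction retained under protein. Dividing treated by untreated density isolates that fraction, R, so the defect is 1 − R(mutant)/R(parent).

The mutant's R depends on its remaining zinc uptake, including the metallophore route. That route appears vulnerable to the other metals that zinc-only calprotectin leaves free. Hence the variant can enlarge the calculated defect by weakening the backup.

It follows that AdcA's contribution against calprotectin must be measured with native protein. Whether this isolate shows the inflation is uncertain, so calculate each variant's defect separately and compare.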